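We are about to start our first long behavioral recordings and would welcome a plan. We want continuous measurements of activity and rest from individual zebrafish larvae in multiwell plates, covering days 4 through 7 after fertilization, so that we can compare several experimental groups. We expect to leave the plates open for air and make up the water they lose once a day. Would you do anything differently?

I would try sealing them. Although leaving wells open feels safer, larvae under adhesive film keep up more robust behavior for longer, and show no obvious ill effects. You can expect usable sleep and activity data over the ages you want. Whether you will gain anything on your own equipment is less certain, so spend one clutch finding out.

On the evening of day 4, load one larva per well in E3 in 96-well plates. Cover half the clutch with optical adhesive film, such as Applied Biosystems 4311971, and leave it alone, with no refills. Include spare larvae, because the film traps air bubbles in some wells and you must exclude those from analysis. Keep the remaining siblings open and top them up daily.

Record both halves together through day 7. Then compare how many survive, how much they move on the final day and how clearly day differs from night, and count the wells that bubbles cost you. If the sealed half does at least as well and you can absorb that loss, seal the project's plates. If not, try a different film or stay with daily refills.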